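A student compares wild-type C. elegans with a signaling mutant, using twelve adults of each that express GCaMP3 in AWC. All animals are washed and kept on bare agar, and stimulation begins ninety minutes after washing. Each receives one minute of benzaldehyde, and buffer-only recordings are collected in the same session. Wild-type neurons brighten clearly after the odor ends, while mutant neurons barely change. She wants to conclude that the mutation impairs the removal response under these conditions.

**1. What would a hasty verdict of "the mutants were simply well fed" get wrong?**

It would dismiss a reasonable result on account of a cause that is absent. That concern arises when adults are imaged straight from food, a state in which even wild type can give an essentially flat average after a one-minute pulse. Here both strains had ninety minutes without food. The responding wild-type animals also show that this interval was sufficient and that the indicator and odor delivery worked in that session. She does not need to search for a new interval.

**2. How should she analyze the recordings?**

She should make the ordinary comparison between genotypes. First, she chooses one fixed baseline window and averages it to obtain F₀ for each recording. Second, she computes ΔF/F₀ = (F − F₀)/F₀ and aligns the traces to the end of the pulse. Third, she measures each peak within a common window after removal and plots the individual values beside the group means. Fourth, she treats the buffer recordings identically, because noise and spontaneous activity can both produce positive maxima. Finally, she estimates the difference between genotypes with a confidence interval, counting each animal once. Twelve per group meets the working minimum of ten.

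**3. What may she conclude, and what remains to be checked?**

If wild-type peaks exceed both the buffer controls and the mutant peaks, her reading stands: the mutant has an impaired AWC response to benzaldehyde removal after ninety minutes off food. This does not establish that it cannot smell, or exclude signals too small for GCaMP3 to detect. Evidence on feeding dependence is mixed between laboratories, so before extending the claim to other feeding states, she should check both strains fed and starved on her own setup. Her present conclusion does not have to wait for that.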